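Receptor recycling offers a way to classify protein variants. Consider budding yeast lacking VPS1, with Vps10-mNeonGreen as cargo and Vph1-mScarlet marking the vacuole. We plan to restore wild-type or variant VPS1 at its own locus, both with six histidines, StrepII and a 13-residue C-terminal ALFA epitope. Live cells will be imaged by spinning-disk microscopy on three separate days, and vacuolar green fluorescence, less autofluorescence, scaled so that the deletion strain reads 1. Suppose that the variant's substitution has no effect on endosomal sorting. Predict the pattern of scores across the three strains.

The deletion strain will read 1, and the wild-type and variant strains should score well below it, matching each other within day-to-day variation.

Vps10 normally cycles between the late Golgi and endosomes, appearing mostly as puncta outside the vacuole. Without the dynamin-like protein Vps1, this cycle fails and the receptor reaches the vacuole, carrying its green label with it. Restoring functional Vps1 restores recycling, and a substitution that leaves sorting intact will rescue equally well. Neither score need reach zero, because some Vps10 reaches the vacuole through normal turnover.

Could the C-terminal tag interfere with a protein that must assemble to work? To erase the pattern, it would have to disable Vps1 almost completely. These three short peptides total only about 30 residues, far smaller than a fluorescent protein, so that is unlikely. Both restored strains also carry the same tag at the same locus, so a modest loss of activity would raise their scores together. The variant should therefore be classified as wild-type-like.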